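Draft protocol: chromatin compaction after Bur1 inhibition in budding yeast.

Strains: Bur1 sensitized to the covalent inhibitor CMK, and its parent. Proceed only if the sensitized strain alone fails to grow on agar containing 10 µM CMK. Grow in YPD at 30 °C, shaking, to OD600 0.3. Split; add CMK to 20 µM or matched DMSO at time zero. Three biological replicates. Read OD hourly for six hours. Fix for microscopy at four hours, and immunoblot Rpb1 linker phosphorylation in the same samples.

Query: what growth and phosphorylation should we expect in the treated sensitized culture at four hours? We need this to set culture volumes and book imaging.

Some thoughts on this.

What does the plate test establish? It shows that CMK selectively stops sparse cells from forming colonies. The protocol then assumes that one dose keeps Bur1 off for four hours in a much denser liquid culture. Does that follow?

Covalent binding disables the Bur1 molecules already present. But cells make new Bur1, and inhibiting that needs active drug. CMK is a reactive chloromethyl ketone. YPD and the cells both offer nucleophiles that can consume it, and yeast can pump drugs out. Agar gives a few cells a large reservoir. A flask at OD 0.3 holds millions per milliliter, so merely doubling the concentration may not compensate.

Are off-target effects or resistant mutants a bigger worry? The parent strain covers the first, and four hours is too short for the second to take over.

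Would the planned readouts catch fading inhibition? Only ambiguously. Hourly OD lags behind kinase activity. A single blot at four hours cannot separate recovery from a drug that never worked. You could end up imaging recovered chromatin.

So I expect an early fall in linker phosphorylation and some slowing of growth, with a substantial risk that both have largely recovered by four hours. I think that is more likely than sustained arrest, though the timing is uncertain and results on such fading differ between labs. With a 90 minute doubling time, the DMSO culture should approach OD 2. The treated culture may be only modestly behind, perhaps at 1 to 2. Size the volumes for OD 0.5 to be safe, and be ready to dilute for readings.

Before booking the full imaging, I would run one pilot, blotting at zero, 20 minutes, and one, two and four hours. If phosphorylation returns, move fixation earlier, to the latest point at which it is still suppressed.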